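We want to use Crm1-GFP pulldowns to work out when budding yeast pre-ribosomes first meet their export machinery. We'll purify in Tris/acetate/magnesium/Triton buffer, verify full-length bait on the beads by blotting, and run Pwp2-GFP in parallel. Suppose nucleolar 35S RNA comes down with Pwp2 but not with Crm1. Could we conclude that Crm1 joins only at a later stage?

Most people would first question whether you had captured Crm1, but your bait blot covers that. My concern is that you would be inferring absence in the cell from absence after purification. Isolation can break some contacts and leave others untouched. When ribosomes are split by removing magnesium, for instance, the genuine subunit protein RPS10 falls away and looks like a free protein.

Pwp2 would show only that its own hold on 35S survives. If Crm1's did not, you would place its arrival too late.

So no, you couldn't. Your buffer can erase all Crm1's pre-rRNA signals, and Crm1 does recover 35S under other conditions. Unlike the RPS10 loss, this one is unexplained, and EDTA is no obstacle. Bind and wash in 25 mM sodium phosphate (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM vanadate and 0.2% NP-40. Added Ran is unnecessary. Probe for 20S and 27S too, and treat any run lacking those known cargoes as uninformative.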